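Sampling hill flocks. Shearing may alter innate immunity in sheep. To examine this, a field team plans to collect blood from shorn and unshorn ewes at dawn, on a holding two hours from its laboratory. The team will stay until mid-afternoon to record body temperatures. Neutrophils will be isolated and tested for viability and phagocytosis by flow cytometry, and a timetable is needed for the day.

The customary plan is to chill the tubes until everyone returns, but neutrophils enter apoptosis within hours despite the cold, and switching anticoagulant is unlikely to help. Instead, start isolation within three hours of the first bleed. Two hours of travel and thirty minutes for handling and mishaps leave thirty minutes for bleeding, so send a small, balanced batch by courier or isolate on site.

This limit comes from scant cattle evidence. For sheep, compare paired tubes processed immediately and at the longest delay, counting neutrophils negative for both annexin V and propidium iodide as viable.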